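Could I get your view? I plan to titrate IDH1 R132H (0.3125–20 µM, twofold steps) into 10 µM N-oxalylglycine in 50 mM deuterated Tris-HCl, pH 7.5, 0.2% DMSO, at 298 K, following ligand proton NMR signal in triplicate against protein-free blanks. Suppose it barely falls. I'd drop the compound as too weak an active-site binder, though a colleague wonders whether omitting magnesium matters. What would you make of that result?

What catches my eye is that N-oxalylglycine is a close mimic of 2-oxoglutarate, with an NH in place of one methylene. In IDH1, 2-oxoglutarate binds by chelating a magnesium ion through its keto oxygen and neighbouring carboxylate, while aspartate side chains hold the metal. I'd expect your compound to use its oxalyl group in the same way, so your buffer lacks part of its binding site.

Would that be enough to flatten the titration? If the dissociation constant were 10 µM, then 20 µM of sites would bind roughly 60% of your ligand, and the signal should drop clearly. If losing the metal weakened binding a hundredfold, only about 2% would be bound, and you might see very little. That factor is illustrative, but it is plausible when you remove the cation bridging a dianion and a cluster of carboxylates. I wouldn't count on metal carried through the purification either, since magnesium binds loosely and is readily lost during buffer exchange. Triplicates and protein-free blanks can't help, because the enzyme lacks magnesium in every run.

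So I wouldn't drop the compound. A nearly flat curve would suggest that it binds the metal-free enzyme poorly, which is just what a good substrate mimic could do.

I'd repeat the titration with about 5–10 mM MgCl2, adding the same amount to the blanks because magnesium can itself shift the ligand's resonance. Run 2-oxoglutarate with and without magnesium as a positive control, leaving out NADPH so that it isn't consumed. If your compound's signal now falls, see whether excess 2-oxoglutarate restores it, which would point to the active site. If it stays flat while the control binds, check for inhibition in a turnover assay with magnesium and NADPH, since the cofactor may also help organise the site. Failing both would be good grounds for dropping it.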